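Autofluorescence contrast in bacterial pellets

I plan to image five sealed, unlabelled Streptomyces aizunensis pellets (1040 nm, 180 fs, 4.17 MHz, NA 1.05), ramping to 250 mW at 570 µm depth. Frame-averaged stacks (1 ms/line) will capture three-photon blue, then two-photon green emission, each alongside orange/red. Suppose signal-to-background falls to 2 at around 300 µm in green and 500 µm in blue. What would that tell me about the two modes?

Let's sketch where the background comes from. As we focus deeper, scattering removes light from the focus and we raise the power to compensate. Eventually the upper layers produce enough fluorescence to rival the focal signal. Two-photon excitation goes as intensity squared and three-photon as intensity cubed, so the latter suppresses that diffuse contribution much more strongly. Both modes use 1040 nm here, so they share the same excitation scattering.

Could the first stack bleach the upper layers and distort the second? At full power we have about 60 nJ per pulse, but with NA 1.05 and a focus 570 µm down, the cone at the surface is roughly a millimetre across. Excitation per molecule there is tiny compared with that at the focus, although it accumulates over frames. To explain a 200 µm gap, bleaching would have to strongly favour loss of deep green signal over shallow background. Bleaching the upper layers would instead tend to reduce background and flatter green. We also record orange/red in both passes, so matching depth profiles would argue against substantial damage, though that channel need not bleach exactly as green does.

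We should also remember that blue and green probably come from different fluorophores. If the green ones were concentrated in a bright outer shell, green contrast would fail earlier regardless of excitation order. That could shift the exact depths, and a marked shell should be visible in the stacks. However, blue emission generally suffers more scattering and absorption on the way out, so it has no collection advantage, and the gap is in the direction the excitation physics predicts.

We would conclude that three-photon blue imaging retains usable contrast about 200 µm deeper than two-photon green, or roughly 1.7 times as deep, most likely through better suppression of out-of-focus excitation. Those limits apply to these pellets, channels and settings, and they don't imply that three-photon imaging is brighter or gentler.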